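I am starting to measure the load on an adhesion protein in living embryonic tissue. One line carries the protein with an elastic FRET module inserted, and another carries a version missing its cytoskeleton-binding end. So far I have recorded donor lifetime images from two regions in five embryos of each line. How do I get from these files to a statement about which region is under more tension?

Base that statement on the intact sensor's lifetime in one region versus the other, counting each embryo once. Load lowers FRET and lengthens lifetime, but demonstrate this in your tissue. A Rho-kinase inhibitor should shorten it against vehicle, while stretch may raise its mean or merely widen its distribution.

It is tempting to call the shortened protein zero force. Such constructs normally read below their sensors, yet nesprin-2G and NEMP1 controls can read above theirs in mouse embryos, making subtraction yield negative tension. That exception is thinly documented and unexplained, so compare your own means. Accept the control as a baseline only if it reads shorter, localises correctly, stays constant across regions and is approached by the relaxed sensor. Add a donor-only line, which should read longest.

Obtain all these lifetimes by fitting the entire field to A·exp(−t/τauto) + B·exp(−t/τsignal), including the instrument response and excluding the background-dominated tail. Where two components are supported, hold τauto and the response constant for individual structures. Report τsignal alone, since blending in the fast term lets probable autofluorescence masquerade as relaxation.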